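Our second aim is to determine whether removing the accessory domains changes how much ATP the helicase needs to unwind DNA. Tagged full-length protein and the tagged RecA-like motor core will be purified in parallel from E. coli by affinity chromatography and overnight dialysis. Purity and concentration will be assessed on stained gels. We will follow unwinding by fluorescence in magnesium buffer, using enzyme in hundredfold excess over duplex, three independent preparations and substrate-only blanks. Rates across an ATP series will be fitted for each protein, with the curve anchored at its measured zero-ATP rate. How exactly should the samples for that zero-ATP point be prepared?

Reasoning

The obvious preparation is the complete reaction with buffer replacing ATP, so I first want to know whether that really contains none. Suppose you use 10 nM duplex and 1 µM enzyme. Overnight dialysis removes free nucleotide well, but tightly bound nucleotide can stay with the protein, unseen on a stained gel. If only five percent of the enzyme retained ATP, that would supply 50 nM, or five molecules per duplex.

Once free in solution, that is far below a typical helicase Km and would do little. ATP already in the active site, however, could drive one cycle, which might matter for a short duplex. An active ATPase will probably have converted most of it to ADP, so I consider this possible rather than likely. Still, the two constructs could retain different amounts and bias precisely your comparison.

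The same excess magnifies other things. A nuclease at 0.1 percent would escape the gel yet be present at 1 nM, with magnesium available, and cleavage can mimic unwinding by fluorescence. The helicase could also separate strands simply by binding frayed ends, which is real activity that belongs in the intercept. Substrate-only blanks capture drift and spontaneous melting, but none of these effects. Adding EDTA would suppress many nucleases, but would also change duplex stability and binding, making the anchor incomparable.

I would therefore prepare the zero point separately for every preparation of each protein, at the full enzyme concentration, with the same free magnesium, salt and any trap strand. Preincubate the protein with hexokinase and glucose for about half an hour to consume exchangeable ATP, then start with duplex, alongside a mock-treated aliquot. Put hexokinase in the matching substrate blank, but keep it out of the ATP series. Check the endpoint DNA on a denaturing gel. If it is intact, anchor the curve at the depleted, blank-corrected rate, even if above zero. If it is cleaved, purify further before fitting.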